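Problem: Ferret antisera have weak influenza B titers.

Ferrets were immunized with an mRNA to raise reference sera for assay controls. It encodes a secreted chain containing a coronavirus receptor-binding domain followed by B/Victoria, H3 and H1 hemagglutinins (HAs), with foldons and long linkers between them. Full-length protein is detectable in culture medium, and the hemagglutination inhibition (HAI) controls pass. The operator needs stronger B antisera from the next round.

**Likely cause:** B HA sits behind another domain. This can depress HAI against B, and sometimes against the adjacent HA, even when foldons flank it. A full-length band does not establish that each antigen is immunogenic.

**Remedy:**

1. Correct the order first. Encode the signal peptide, B HA, H3, H1 and finally the receptor-binding domain. Extra spacing is a poor substitute, because the loss occurs even with long linkers.
2. Retain whole ectodomains and the foldons with their glycine-rich linkers. Repetition alone is no reason to delete a foldon.
3. Verify that the rebuilt chain is secreted intact, then immunize alongside a control fusion containing only B, H3 and H1.
4. Titrate against all three strains, since an H3 loss is easy to overlook. Report each geometric mean titer ratio as 2^d with its confidence interval, where d is the rebuilt group's mean log2 titer minus the control's.
5. If a deficit remains, supply the receptor-binding domain on a separate, co-formulated mRNA.

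**Limits:** This default comes from sparse mouse evidence with one B/Victoria strain. Including the old construct as another group will test it in ferrets.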